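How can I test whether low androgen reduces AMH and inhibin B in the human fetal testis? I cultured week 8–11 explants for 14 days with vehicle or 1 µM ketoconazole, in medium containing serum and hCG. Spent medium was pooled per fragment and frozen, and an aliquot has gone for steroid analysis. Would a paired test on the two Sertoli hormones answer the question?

It would only help if your treated explants really were short of androgen. Added hCG can conceal ketoconazole's action, perhaps by overcoming partial enzyme inhibition, so unchanged AMH could simply mean that the model failed.

Start with testosterone. For each fetus, work out 100 × (1 − ketoconazole value/average vehicle value) and test the paired differences. Without hCG, tissue this young should lose around two thirds. Check androstenedione too.

If suppression is clear, go ahead with your paired hormone tests. If it is absent, statistics cannot rescue the comparison. Repeat without hCG or LH, matching DMSO at 0.1% and giving 1 IU/mL hCG only to a separate response control. Basal secretion is sufficient when you pool the 48-hour collections across 14 days. Confirm the deficit, then measure AMH, inhibin B and INSL3. A 1 µM flutamide group helps tie any decreases to androgen signalling.

Reports on this interference are sparse and inconsistent, so verify it by running both original treatments with and without hCG.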